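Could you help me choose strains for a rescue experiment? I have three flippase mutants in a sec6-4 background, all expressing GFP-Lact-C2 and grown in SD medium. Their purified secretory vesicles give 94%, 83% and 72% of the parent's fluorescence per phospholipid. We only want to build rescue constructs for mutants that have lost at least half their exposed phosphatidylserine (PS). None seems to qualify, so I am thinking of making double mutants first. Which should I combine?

Vesicles with no PS at all still give a Lact-C2 signal, so your scale does not start at zero. In SD, that background may be about two-thirds of the parent's reading. If yours is that high, your mutants retain roughly 80%, 50% and 15% of normal exposure, and one or two already qualify. The evidence for that background level is thin, so measure your own before making any crosses.

1. Put the same probe into sec6-4 cho1Δ, which cannot make PS. Grow it beside the parent and mutants in the same medium, giving every culture 1 mM ethanolamine. Your decision depends on this control.

2. Use rich medium if the mutants survive the temperature shift in it, since background should be lower. A value from rich medium cannot correct your old SD readings.

3. Shift to 37 °C for two hours. Lyse spheroplasts, clear at 13,000g, pellet at 100,000g, and float through 15–30% Nycodenz, including 0.1 M NaCl.

4. Measure fluorescence and phospholipid phosphate across the gradient. Require a phospholipid peak that coincides with Pma1 and is absent without the shift. Calculate fluorescence per phospholipid in the peak and adjacent fractions.

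5. For each independent preparation, calculate relative exposure as (mutant − cho1Δ) / (parent − cho1Δ). This assumes equal background across strains and a linear response, both unproven.

6. Report the uncertainty, which subtraction enlarges, and test each mutant against both controls. A match to cho1Δ means no detectable exposed PS. If the controls overlap, the assay cannot guide your choice.

7. Build rescue constructs for mutants convincingly below 0.5, and repeat borderline ones. Measure total vesicle PS before attributing any loss to flipping.

Consider double mutants only if no single mutant qualifies after correction. A strain already near background has almost no signal left to lose.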